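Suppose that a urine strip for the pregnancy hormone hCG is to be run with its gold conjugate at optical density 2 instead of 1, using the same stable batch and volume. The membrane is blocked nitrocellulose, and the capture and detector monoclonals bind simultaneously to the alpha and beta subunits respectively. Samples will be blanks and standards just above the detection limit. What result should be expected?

A high-dose hook comes to mind first, but it requires far more hormone than these standards contain.

One binder is being increased against a fixed amount of target, which can leave a second binder short if both need the same sites. That probably explains why some strips using one monoclonal twice fade with heavier coating or more conjugate. Others improve, so such strips need both factors titrated.

Here there is no common site to run out of. Even if every beta subunit carries detector, the alpha epitope remains available for capture. The antibody loading, and with it the gold's stability, is also unchanged. Expect a darker line, or a similar one if labeling is already nearly complete, and run the comparison as planned, reading background from the usual blanks.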